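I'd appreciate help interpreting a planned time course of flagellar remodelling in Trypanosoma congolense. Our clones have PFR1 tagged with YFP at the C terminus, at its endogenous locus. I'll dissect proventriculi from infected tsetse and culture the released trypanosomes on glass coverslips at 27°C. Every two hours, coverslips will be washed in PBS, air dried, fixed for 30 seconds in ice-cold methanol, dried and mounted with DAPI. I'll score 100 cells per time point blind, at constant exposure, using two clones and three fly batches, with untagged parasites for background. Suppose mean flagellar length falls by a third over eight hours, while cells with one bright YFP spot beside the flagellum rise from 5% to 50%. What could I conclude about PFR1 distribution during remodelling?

You could conclude that PFR1 is redistributed during remodelling, with a growing share of cells concentrating it in a single focus beside the flagellum over the period in which flagella shorten. That fits a temporary depot of paraflagellar rod material.

It is natural to wonder whether air drying and methanol could create the spots, since they flatten cells and precipitate proteins. However, every coverslip receives the same treatment, and the earliest ones show spots in only 5% of cells. A fixed rate of processing damage cannot give a tenfold rise. Fixation would have to act selectively on the later cells, gathering dispersed protein into one bright body beside the flagellum in each. Drying and cold methanol immobilise protein quickly, and their usual artefacts are loss of soluble signal, dimmer YFP or scattered granularity. A single, consistently placed focus is a poor match for those, and the paraflagellar rod itself is a sturdy structure that survives this preparation well. I would take the spots as real.

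The rest of the design supports that reading. Tagging at the endogenous locus keeps expression near normal, untagged parasites account for autofluorescence, and constant exposure with blind scoring keeps the definition of a spot stable. Agreement across two clones and three fly batches would rule out a quirk of one line or dissection. With 100 cells per time point, sampling error is roughly two percentage points at 5% and five at 50%, far smaller than the change.

The timing is consistent with PFR1 being recovered from the shortening flagellum, although the spot could also contain newly made protein. I would report it as a focal accumulation of PFR1 that accompanies flagellar shortening, rising from 5% to 50% of cells as mean length falls by a third over eight hours.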